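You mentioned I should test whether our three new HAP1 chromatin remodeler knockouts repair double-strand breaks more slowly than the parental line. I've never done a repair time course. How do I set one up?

Give all four lines a short pulse of damage and follow how quickly their γH2AX and 53BP1 foci disappear.

1. Check ploidy first, because HAP1 cells readily become diploid, and twice the DNA means about twice the breaks.
2. Seed on poly-L-lysine-coated coverslips, aiming for 30 to 40% confluence the next day. Use one plate per time point.
3. Irradiate with 2 Gy. Without an irradiator, try 10 µg/mL bleomycin for an hour and wash well, piloting the dose first.
4. Include untreated cells for every line, plus parental cells with a DNA-PK inhibitor as a slow-repair control (1 µM NU7441, from an hour beforehand onward).
5. Fix at 0.5, 2, 4, 8 and 24 hours in 4% formaldehyde for 15 minutes, and store in cold PBS.
6. Permeabilize in 0.5% Triton for 10 minutes, block in 3% BSA and stain everything together.
7. Collect z-stacks with identical settings and count at least 100 nuclei per condition, automatically or blinded.

Subtract each line's untreated count and plot the percentage of its 30-minute foci remaining, across three independent experiments. A similar peak with a delayed decline suggests slow repair.

Both markers report the same signaling pathway, so a knockout that marks breaks poorly could look repaired. Before concluding, measure the breaks directly with neutral comets on all four lines, even those whose foci clear. Comets are less sensitive, so pilot around 20 Gy and score late foci alongside.

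Remodeler knockouts can shift the cell cycle, so add 10 µM EdU for 30 minutes before damage and score S-phase cells separately. Rehearse with just the parental line and inhibitor first.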